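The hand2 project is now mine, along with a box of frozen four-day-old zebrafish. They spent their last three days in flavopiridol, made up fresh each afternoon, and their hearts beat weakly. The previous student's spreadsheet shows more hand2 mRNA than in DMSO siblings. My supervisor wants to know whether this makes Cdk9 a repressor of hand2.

That increase could be an overshoot following a fall. Larvae can regain polymerase II Ser2 phosphorylation while still in fresh drug, even if their hearts stay weak. Blotting the frozen fish is insufficient, since mRNA can also rebound while phosphorylation is down. I'll dose a new clutch and measure hand2 and normalised phospho-Ser2 after three hours, then each day, always against DMSO siblings. The first sample with clearly reduced phosphorylation gives me the direction. If hand2 is down there, Cdk9 more likely supports it, pending a genetic check.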